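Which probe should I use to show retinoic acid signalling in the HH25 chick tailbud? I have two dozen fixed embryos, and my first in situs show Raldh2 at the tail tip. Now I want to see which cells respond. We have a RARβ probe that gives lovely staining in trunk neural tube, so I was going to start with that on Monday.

Probe for Crabp2. RARβ stains weakly in the late chick tailbud even though retinoic acid signalling is active, and your trunk staining proves only that the probe works. Crabp2 has different response elements (DR1/DR2 rather than DR5), which might explain why it reveals this activity, although that is unproven.

Then validate it in the tailbud itself. Culture fresh HH19-22 tailbuds for 24 hours with RAR and RXR antagonists (5 µM) or vehicle, and develop the stains together. Trust the signal if blocking the receptors reduces it in most explants.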